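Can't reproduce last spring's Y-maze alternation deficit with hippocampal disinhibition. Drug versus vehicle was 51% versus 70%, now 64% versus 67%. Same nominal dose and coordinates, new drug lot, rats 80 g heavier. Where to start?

Start with placements, since an extra 80 g can shift where the same coordinates land. Section a few current brains, ideally after a dye infusion, and compare the tips with last spring's. If they're off, adjust the coordinates in two or three weight-matched rats, or return to the original weight. Check injector projection and flow too.

If they're on target, suspect the drug, as your vehicle baseline has barely moved. Compare salt form and molecular weight between lots and make fresh solution, especially with bicuculline free base, which degrades quickly at neutral pH. Then compare lots directly or run a small dose series, watching for seizures.

If both check out, compare confidence intervals and arm entries across cohorts. The first result may have overestimated the effect, so power the repeat for about ten percentage points. If you used ventral picrotoxin, even a nominally subconvulsive dose can cause seizure signs that might inflate a deficit. This varies between setups, so check both cohorts' videos for wet dog shakes and twitching.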